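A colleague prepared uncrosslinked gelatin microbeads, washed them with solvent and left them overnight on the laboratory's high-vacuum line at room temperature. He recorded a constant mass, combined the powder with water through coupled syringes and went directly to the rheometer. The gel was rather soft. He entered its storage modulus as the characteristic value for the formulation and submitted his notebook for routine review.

The value should not yet be assigned to the formulation, because it may reflect the night on the pump. High vacuum makes these beads slower to take up water, with no heating required. Shear builds the gel by joining hydrated surfaces, and much of his mixing probably took place before those surfaces were ready. Constant mass says nothing about how readily a powder wets.

He need not discard the batch. He should set up six portions, each containing 400 mg of beads and 1.6 mL of water, and mix three at once and three after a 60-minute soak. Every portion gets 100 back-and-forth cycles at one per second and 25 °C, followed immediately by a parallel-plate reading at 25 °C, 1 Hz and 0.5% strain. If the soaked portions regain stiffness, delayed hydration explains the softness. The soak should be his default for vacuum-dried stock.

The portions must match in cycle count, bubbles and bead size. A volume of air equal to the water can stiffen the gel roughly tenfold, while coarser beads can soften it severalfold.

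The most important change concerns future powder intended for immediate use. He should lay it out thinly in a ventilated space at atmospheric pressure, holding 25 °C and about 25% relative humidity for 24 hours. After verifying a stable mass, he should seal it with no vacuum finish. Before mixing and measuring as above, he should see a 20 µL drop of water soak in after about a second. For beads near 13 µm mixed without air, he can expect on the order of a hundred pascals.

These recommendations have a narrow basis in one porcine type A gelatin and may not hold for crosslinked beads. If he prefers milder vacuum or freeze-drying, or has only humid air, he should judge that route with the drop and soak checks.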